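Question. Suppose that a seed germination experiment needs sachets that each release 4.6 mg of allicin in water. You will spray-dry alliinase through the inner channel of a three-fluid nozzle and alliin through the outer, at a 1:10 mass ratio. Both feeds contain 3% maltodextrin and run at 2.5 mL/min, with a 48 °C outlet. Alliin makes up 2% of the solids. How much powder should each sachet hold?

Model answer. Heat damage is the obvious concern, but alliinase survives well in maltodextrin at so mild an outlet. More important is that two reactants share a droplet before it dries. Large molecules probably collect at the surface, which hardens first, while small ones diffuse into the wet centre. A catalyst placed there can consume its substrate early.

Here the centre holds alliinase. At 0.46 mg of allicin per mg of alliin, the arithmetic gives 500 mg per sachet, but this arrangement yields over 20% less than its reverse. The seeds would be underdosed and would seem more tolerant than they are.

I would therefore feed alliin through the inner channel and alliinase through the outer. I would dissolve a weighed sample, wait an hour and assay allicin, checking it against a matched blend of separately dried powders. Each sachet should hold 4.6 mg divided by the measured allicin yield per mg of powder, which will be at least 500 mg.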